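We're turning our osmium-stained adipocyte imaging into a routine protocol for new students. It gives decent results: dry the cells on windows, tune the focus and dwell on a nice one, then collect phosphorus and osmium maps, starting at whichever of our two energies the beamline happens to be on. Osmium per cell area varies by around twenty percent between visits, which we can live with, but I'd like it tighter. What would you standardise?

I'd fix the scan order first, and stop tuning on a cell you intend to measure. Even fixed, dried cells can shrink during slow, low-energy scans, concentrating the same osmium in a smaller area. A 15% loss of area, for example, would raise osmium per area by about 18%. This doesn't happen in every setup, so check by photographing a spare cell before and after your usual phosphorus scan.

1. Always collect osmium first, at one energy above its 10.87 keV edge, such as 12 keV. Finish every cell before switching for phosphorus, and request that starting energy in advance. If you must start low, use separate cells for the osmium figures.
2. Focus on a test pattern or sacrificial cell, and write down fixed settings. Steps of 0.5 to 1 micron and dwells of 10 to 50 milliseconds are reasonable starting points. Keep dead time below about 20% over the brightest droplets.
3. Measure the same thin-film standard and a blank window each visit, normalise to incident flux, and fix the detector distance. If you don't already calibrate, this may be your biggest gain.
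4. Keep cell differentiation day, osmium concentration, staining time, rinsing and drying constant, using fresh stain in a fume hood.
5. Take cell areas from optical images made after drying and before any X-rays. Choose cells by a written rule, aiming for 15 to 20 per condition, since lipid content varies widely.
6. Use one saved fitting configuration that includes the osmium M lines near 1.91 keV, which overlap phosphorus at 2.01 keV. Report total osmium per cell as well as per area.

Before rewriting anything, sort your old results by starting energy. Smaller areas with similar total osmium on phosphorus-first visits point to shrinkage. If the totals move instead, look at calibration and staining batch.

Keep one stained reference window in a desiccator and measure a few unexposed cells from it each visit. If it holds steady while new samples vary, the remaining spread comes from preparation or biology.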